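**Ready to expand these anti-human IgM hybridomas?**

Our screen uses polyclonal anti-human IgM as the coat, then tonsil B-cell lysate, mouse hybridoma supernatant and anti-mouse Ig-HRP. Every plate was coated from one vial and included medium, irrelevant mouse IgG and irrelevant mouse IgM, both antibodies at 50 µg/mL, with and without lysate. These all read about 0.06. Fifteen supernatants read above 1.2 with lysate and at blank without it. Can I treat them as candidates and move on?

**Best answer**

Yes, go ahead. This format misleads when the capture serum binds mouse IgM, because IgM secretors then score regardless of their specificity. However, your irrelevant mouse IgM stayed at blank at a generous concentration on the same coat, so your lot is not doing that. You have no need for another detector. Expand the fifteen, freeze backups, isotype and subclone as usual. Then confirm them on purified human IgM and on cells with and without IgM, as you would for any hit obtained with a lysate.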